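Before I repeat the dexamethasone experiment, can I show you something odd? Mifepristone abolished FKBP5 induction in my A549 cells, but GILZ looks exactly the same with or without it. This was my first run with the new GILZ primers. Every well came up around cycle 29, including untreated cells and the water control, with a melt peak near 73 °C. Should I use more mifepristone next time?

Keep the mifepristone as it is, because your GILZ signal is almost certainly primer dimer. The same Cq in every well, including water, with a low melt peak means you aren't measuring GILZ transcript. The FKBP5 result shows that the drugs and cDNA are working.

To confirm, run the water and dexamethasone reactions on a 2 to 3% agarose gel. Dimer gives a fuzzy band at roughly 40 to 60 bp. A band of the expected amplicon size in the water would instead mean contamination, which is less likely and calls for fresh water, master mix and primer dilutions.

Dexamethasone strongly induces GILZ in A549 cells, so working primers should bring that sample up well before cycle 29. Since it looks just like water, this pair probably isn't amplifying the target at all. Check the sequences on the tubes against the human GILZ gene, TSC22D3, using Primer-BLAST. Look for a typo, the wrong species, a reverse primer that wasn't reverse complemented, or a pair that misses the main induced isoform.

If the sequences are right, you could try one annealing gradient from 58 to 64 °C with primers at 100 to 200 nM. I would order two new pairs anyway, spanning an exon junction shared by the main isoforms, with 80 to 150 bp products and little 3′ complementarity. A predesigned probe assay is the fallback.

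Test them on a dilution series of your dexamethasone cDNA. You want a single melt peak, 90 to 110% efficiency, and clean water and no-RT controls. Then rerun your existing cDNA before treating more cells, since the answer is probably already in your freezer. I'd expect mifepristone to block GILZ induction too.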